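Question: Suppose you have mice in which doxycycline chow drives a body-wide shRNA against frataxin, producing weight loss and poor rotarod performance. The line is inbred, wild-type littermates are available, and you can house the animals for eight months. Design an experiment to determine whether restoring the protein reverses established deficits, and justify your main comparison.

Model answer: In this model, every deficient animal is also a medicated animal. Where a defect makes subjects susceptible to the agent used to create it, removing that agent can help even if the defect persists. Normal subjects lack the susceptibility, so they cannot control for it.

Doxycycline is an inhibitor of mitochondrial translation, and frataxin is a mitochondrial protein. Withdrawal may therefore overstate rescue, with both drug relief and protein recovery predicting improvement confined to knockdown mice. Evidence across laboratories is inconsistent, so the design should test this possibility.

The protein should be restored under unchanged doxycycline. Recode the cDNA to resist the shRNA, and select an AAV and dose that give near-normal levels in affected tissues without cardiac excess. Randomize symptomatic mice, balanced for performance, to restoring or empty vector. Add a withdrawal group, medicated wild types, uninduced transgenics and healthy vector recipients. Follow weight and rotarod for about twelve weeks, with serial tissue protein measurements and neuron counts.

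Recovery after withdrawal alone suggests a drug contribution, provided the vector reached its targets safely. Recovery with the restoring vector, relative to empty vector, supports rescue by frataxin because drug exposure is equal.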